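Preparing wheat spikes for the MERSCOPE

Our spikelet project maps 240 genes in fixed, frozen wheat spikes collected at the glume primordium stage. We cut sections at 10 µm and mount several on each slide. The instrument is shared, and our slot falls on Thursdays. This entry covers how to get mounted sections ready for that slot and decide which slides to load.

Judge readiness by fluorescence, because wheat that never turns transparent can give good data.

1. Before hybridization, photobleach for 3–8 hours in 70% ethanol, comparing DAPI-channel autofluorescence before and after at identical settings. Background competes with transcripts.
2. After embedding, digest with proteinase K for one day at 47 °C. Then stop, since what remains is probably cell wall.
3. Hold in enzyme-free clearing buffer (37 °C, 1–4 days) until Thursday.
4. Recheck, bleach 3 more hours if bright, and stain with DAPI and PolyT. Load if background has fallen and nuclei stand out.

No cutoff is established, so compare saved images with run quality.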